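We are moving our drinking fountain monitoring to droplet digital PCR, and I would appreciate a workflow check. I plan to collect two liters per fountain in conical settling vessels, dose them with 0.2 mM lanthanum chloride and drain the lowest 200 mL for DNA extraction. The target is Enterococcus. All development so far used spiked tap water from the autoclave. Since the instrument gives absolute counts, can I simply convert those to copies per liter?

Digital PCR counts only the DNA that reaches it, so cells left in the upper water will be missed. In non-autoclaved tap water, lanthanum alone may leave the drained fraction no richer than the original sample.

Dissolve 3.36 g of sodium bicarbonate in each two-liter sample first, giving 20 mM. Then add 4 mL of 100 mM lanthanum chloride, mix for 20 minutes and settle for an hour. Bicarbonate probably supplies missing alkalinity, whereas moving the pH between 7 and 9 does not help.

Evidence at volumes above one liter is lacking, and capture depends on species. Test your vessels with Enterococcus in fresh fountain water, using replicates at 0, 10 and 20 mM bicarbonate. Homogenize the drained fraction, assay both phases and calculate:

Capture (%) = 100 × total floc copies / (total floc copies + total supernatant copies).

Each total is concentration times phase volume. About 10% means failure, and over 60% is a sensible target. Before reporting copies per liter, correct for overall recovery against a directly extracted spike.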